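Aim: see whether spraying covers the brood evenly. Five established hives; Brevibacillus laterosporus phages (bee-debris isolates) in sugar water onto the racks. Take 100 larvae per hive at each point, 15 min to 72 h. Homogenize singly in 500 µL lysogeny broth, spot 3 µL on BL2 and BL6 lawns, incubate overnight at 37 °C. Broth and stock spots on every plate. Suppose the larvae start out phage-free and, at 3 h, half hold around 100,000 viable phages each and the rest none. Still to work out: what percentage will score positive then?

About 50% will score positive at 3 h, or roughly 250 of the 500 larvae.

A larva holding 100,000 viable phages in 500 µL gives about 200 per µL, so a 3 µL spot delivers roughly 600. That is ample for a cleared patch or crowded plaques on a susceptible lawn. Even if 90% were lost to tissue debris, about 60 would remain, so essentially every carrier should be detected. The other half have nothing to form plaques and should leave both lawns intact.

Could resident phages push the figure up? These isolates came from bee debris, so the thought is reasonable, but the larvae would have to carry phages active on BL2 or BL6 independently of the spray. Here they start phage-free, and the negative half still hold none at 3 h, so there is nothing to add to the count.

Broth spots should show no clearing, and stock spots should clear their host lawns. The score will reflect the true coverage, with half the sampled brood reached.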